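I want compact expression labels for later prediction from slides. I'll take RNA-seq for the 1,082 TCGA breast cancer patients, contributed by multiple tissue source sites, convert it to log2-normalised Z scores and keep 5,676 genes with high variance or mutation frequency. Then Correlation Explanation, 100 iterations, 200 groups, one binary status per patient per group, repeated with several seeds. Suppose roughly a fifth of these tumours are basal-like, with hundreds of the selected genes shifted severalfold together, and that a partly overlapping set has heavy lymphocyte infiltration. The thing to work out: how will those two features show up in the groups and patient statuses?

If these labels proved wrong despite agreement across seeds, the unseen step would be tissue collection, since site effects are fixed in the data and recur in every run. To displace the basal or immune signal, however, handling would have to rival coordinated, severalfold shifts in hundreds of genes. Site effects are generally much smaller, and with 200 groups available they are more likely to occupy some minor groups of their own. Cross-tabulating statuses against site within subtype would identify those.

A second wrong turn would be treating all groups as independent biology. Correlation Explanation rewards shared variation, and one binary variable cannot exhaust a large, graded programme, so strong features will probably span several related groups.

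Both features should therefore emerge clearly among the top-ranked groups and recur across seeds. Basal-related groups will contain basal keratins, FOXC1 and oppositely shifted luminal genes such as ESR1 and FOXA1, with the clearest separating roughly 200 to 250 patients from the rest. Separate immune groups will contain T-cell, cytotoxic and B-cell genes, dividing patients into high and low infiltration. Immune-high status will be enriched among basal-like tumours, but all four combinations will occur. Group numbering and the direction of 0 and 1 are arbitrary, so labels should be matched by gene content.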